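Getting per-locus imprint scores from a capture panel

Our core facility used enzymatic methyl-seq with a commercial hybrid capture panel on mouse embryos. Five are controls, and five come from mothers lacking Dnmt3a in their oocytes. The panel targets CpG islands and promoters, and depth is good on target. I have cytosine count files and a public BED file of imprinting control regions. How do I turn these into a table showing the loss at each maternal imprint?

Best answer: The step that matters most comes before filtering by that BED file. Its boundaries are estimates, and your baits were placed independently of them. A captured patch can belong to an imprinted region yet sit between two BED entries or just beyond one. Direct intersection could throw away almost everything you measured there. Enzymatic conversion does nothing to prevent this.

1. Run differential testing across the entire panel. Reasonable settings are 20 or more reads in each embryo, a change of at least 25 percentage points, and q ≤ 0.01.

2. Graph methylation against position at each locus, taking in the spaces between entries and 1–2 kb beyond the outer ends. Include every covered CpG. Tally tested and hypomethylated sites separately for entries, spaces and flanks.

3. Identify stretches that are about half methylated in controls and nearly unmethylated in the mutants' offspring. A modest fall from a high baseline does not qualify.

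4. Fuse entries at one locus when such a stretch lies between them. If a stretch continues past an end across replicates, carry the boundary to its final CpG. Go no further than the pattern or the captured data. A standard margin would mix in ordinary DNA, and most entries will probably be fine untouched.

5. Lock the coordinates for all ten embryos. Compute 100 × methylated reads / total reads per CpG, then average all sites meeting the depth requirement, whatever their q-values.

6. Give scores and CpG counts before and after each edit. Controls should still be around 50%, and the added sites should resemble those in well-annotated regions. Only now mark empty loci as unassessable.

You cannot recover uncaptured DNA or locate imprints missing from controls. Experience with these edits is also narrow, and defining and scoring regions in the same embryos favours larger effects. Validate edits that change your conclusions in another litter or with parental SNPs.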